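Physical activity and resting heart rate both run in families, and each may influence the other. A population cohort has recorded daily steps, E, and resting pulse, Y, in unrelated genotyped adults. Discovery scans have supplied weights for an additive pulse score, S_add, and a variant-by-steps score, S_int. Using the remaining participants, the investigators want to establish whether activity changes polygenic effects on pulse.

A heritable exposure can carry the outcome inside it. Suppose E = h + c·gY + noise, where h and g are genetic values. Discovery then makes S_int track cg, so S_int×E contains roughly c²g²Y. For independent, centered g and Y, this term's covariance with Y is c²Var(g)Var(Y), which is positive. Robust standard errors cannot remove that bias.

An additive steps score, S_E, trained in discovery, estimates h and omits gY. Provided it predicts steps, test the product in:

Y ~ S_add + E + S_int + S_int×S_E + covariates.

The argument is symmetric, so swap the traits, rescan and retest, correcting for both directions.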